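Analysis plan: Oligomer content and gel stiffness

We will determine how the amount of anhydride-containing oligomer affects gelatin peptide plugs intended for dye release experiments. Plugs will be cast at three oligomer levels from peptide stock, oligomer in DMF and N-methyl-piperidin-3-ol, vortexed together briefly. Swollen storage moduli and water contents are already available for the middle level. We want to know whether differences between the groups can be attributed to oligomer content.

Keep the single brief vortex and compare the groups directly. Mixing order can distort stiffness when the base is concentrated K₂HPO₄, which forms a precipitate with the peptide that must clear before oligomer is added. These plugs use an organic base, so that cause of unevenness is absent.

We will cast independent batches at each level, holding peptide, base, DMF volume, curing and washing constant. We will then compare modulus and water content by analysis of variance, report confidence intervals, and interpret consistent differences as effects of oligomer content.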